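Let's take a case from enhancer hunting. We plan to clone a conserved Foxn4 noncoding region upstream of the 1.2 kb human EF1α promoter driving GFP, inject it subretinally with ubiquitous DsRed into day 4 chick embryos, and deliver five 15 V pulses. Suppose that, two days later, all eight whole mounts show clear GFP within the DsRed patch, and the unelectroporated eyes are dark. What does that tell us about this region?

An enhancer assay depends on the reporter being nearly silent until the test sequence switches it on, so the first component to examine is the promoter. The 1.2 kb human EF1α fragment is a complete, strong, constitutive promoter, including its expression-boosting first intron, and it works in chick cells. To mislead, it would only need to produce visible GFP unaided. With many plasmid copies per electroporated cell and two days for protein to accumulate, it should do so easily, whether the insert is an enhancer or inert DNA. Because co-electroporated plasmids largely enter the same cells, that GFP will lie within the DsRed patch.

The marker and the handling can also contribute green light. DsRed can yield a green-emitting species during maturation, while injection and pulsing can leave autofluorescent damaged tissue. Both would coincide with the red patch and be absent from untouched eyes. These signals are usually weak with suitable filters and are unlikely to explain clear cellular GFP in all eight retinas. A DsRed-only electroporation would measure them. The dark eyes show only that untreated tissue has little background, since they never received the promoter.

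The result therefore shows that electroporation and reporter expression worked, but gives no evidence that the Foxn4 region is an enhancer. The same eight green patches would be expected with no insert. The region should be recloned upstream of a true minimal promoter, such as the β-globin basal promoter, and compared with that promoter alone, a neutral insert of similar length and a known retinal enhancer, using identical imaging settings and normalising to DsRed. GFP clearly above the empty and neutral controls would support enhancer activity, and overlap with Foxn4-expressing progenitors in sections would connect that activity to the gene's normal pattern.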